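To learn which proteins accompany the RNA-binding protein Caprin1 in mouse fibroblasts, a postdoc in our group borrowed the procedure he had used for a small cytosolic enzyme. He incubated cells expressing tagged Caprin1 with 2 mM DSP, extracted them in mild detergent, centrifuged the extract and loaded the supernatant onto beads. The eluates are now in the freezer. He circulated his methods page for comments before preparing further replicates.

The borrowed DSP concentration is the step to revisit. Caprin1 belongs to large RNA-protein assemblies, which crosslinking may turn into material that the spin removes. For an FMRP fragment, 0.5–1 mM can pellet most of the bait, while 1–10 µM leaves it soluble. A similar hundredfold reduction is plausible but untested for Caprin1, and a few serial halvings from 2 mM would never reveal it. He should take 10 µM as a first guess and check it as follows.

1. Dissolve fresh DSP in dry DMSO at 4.04 mg/mL, which is 10 mM, and make a 100× stock for each dose.
2. Wash matched cultures and incubate them in PBS with 0, 0.5, 1, 5, 10, 25, 50 or 100 µM DSP for 30 minutes at room temperature. Hold cell density and volume constant, including at scale-up.
3. Stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes.
4. Extract in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Centrifuge and save both fractions.
5. Load equal cell equivalents under reducing conditions, and probe for Caprin1 and its partner G3BP1.
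6. For each protein, plot pellet signal divided by supernatant signal against dose. Pick the highest dose before either curve rises clearly above the untreated value. If 0.5 µM already raises it, test lower doses.

He must then show that the chosen dose actually crosslinks, by seeking larger species on a non-reducing gel and comparing G3BP1 recovery with a pulldown lacking DSP. Once bait enrichment is confirmed, he can submit at least three replicates for mass spectrometry, scored against identically crosslinked cells without the tagged bait. Some hits may be indirect or bridged by RNA. Any change of bait, expression level or lysis buffer calls for a new titration.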